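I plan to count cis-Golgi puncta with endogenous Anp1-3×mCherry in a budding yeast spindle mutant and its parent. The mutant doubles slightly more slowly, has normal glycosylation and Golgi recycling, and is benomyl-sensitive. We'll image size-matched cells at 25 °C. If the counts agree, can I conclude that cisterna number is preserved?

You are combining a bulky label with a mutation, and labels can obstruct their carriers. A large tag on the adenosine A2A receptor's tail, for instance, weakens signalling, probably by hindering its partner protein.

Tagging probably weakens Anp1 slightly too, but that becomes serious when its pathway is already impaired. In the trafficking mutant ecm9Δ, the tagged strain can be unobtainable, and Anp1 is depleted from the Golgi anyway, so a marker outside that pathway is needed.

Your mutant glycosylates and recycles normally, which is where Anp1 remains a reasonable marker. Go ahead with the same imaging settings for both strains. Matching counts would support preserved cis-cisterna number, within your measurement's precision.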